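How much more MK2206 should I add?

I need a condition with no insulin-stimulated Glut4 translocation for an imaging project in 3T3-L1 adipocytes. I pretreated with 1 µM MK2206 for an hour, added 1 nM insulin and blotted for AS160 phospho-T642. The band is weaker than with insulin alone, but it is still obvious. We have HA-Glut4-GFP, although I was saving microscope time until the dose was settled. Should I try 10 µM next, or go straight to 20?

Choose the dose by measuring translocation, because your 1 µM may already be enough. MK2206 can abolish the rise in surface Glut4 while substantial T642 phosphorylation persists. Whether this reflects a threshold, other sites or other substrates is unsettled. Chasing a blank lane leads you past effective doses and invites off-target effects, and even a discounted estimate from the band can predict movement where there is none.

1. Express your reporter alone or together with MK2206-resistant Akt2-W80A, keeping both near endogenous levels.
2. Serum-starve for two hours. Pretreat for 60 minutes with vehicle or half-log steps from 0.01 to 10 µM, then incubate each condition for 30 minutes with or without 1 nM insulin.
3. Stain surface HA without permeabilizing. Measure background-corrected HA/GFP in about 50 cells per condition, in at least three experiments.
4. Calculate the remaining fraction as (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).
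5. Take the lowest dose that falls within a tolerance set beforehand to suit your noise, such as 5–10%. Expect about 1 µM. Your blot confirms that the drug engaged Akt, but it has no cutoff to meet.
6. Confirm rescue at that dose. W80A cells should translocate normally, with an insulin dose-response matching uninhibited controls. Without drug, the mutant should change nothing. This ties the block to Akt, which a viability test cannot do.

Resistance is established only up to 1 µM, so failed rescue above that could mean either inhibition of the mutant or off-target action. Work where controls are fully blocked and mutant cells are fully rescued.

Results vary between labs, so check the mismatch yourself by blotting alongside the imaging. Titrate again if you change cells, use saturating insulin, shorten the pretreatment or study another Akt output.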